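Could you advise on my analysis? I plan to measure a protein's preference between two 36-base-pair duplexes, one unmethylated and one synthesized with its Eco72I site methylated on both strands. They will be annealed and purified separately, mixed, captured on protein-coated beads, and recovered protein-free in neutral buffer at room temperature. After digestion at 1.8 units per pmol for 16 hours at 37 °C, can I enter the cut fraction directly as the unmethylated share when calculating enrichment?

Your calculation assumes that marked molecules contribute nothing to the signal. That fails when a modification merely slows an enzyme and the reaction runs for hours. With Eco72I, the trouble comes from sites methylated on just one strand, roughly half of which are cut under your conditions and would be counted as unmethylated.

Your mixture has no source of such sites. Each strand is paired with a partner of the same methylation state before mixing, and nothing afterwards melts the duplexes. You therefore have only unmethylated DNA, which cuts completely, and fully methylated DNA, which resists. Use the cut fraction directly, and calculate enrichment against the input mixture.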